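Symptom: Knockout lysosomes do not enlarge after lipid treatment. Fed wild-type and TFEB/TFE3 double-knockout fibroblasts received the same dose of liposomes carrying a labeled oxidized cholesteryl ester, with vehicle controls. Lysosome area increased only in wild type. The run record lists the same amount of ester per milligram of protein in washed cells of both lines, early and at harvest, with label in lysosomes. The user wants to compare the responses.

Diagnosis: Apparent protection can be failed delivery, since these knockouts sometimes accumulate less dextran and no detectable liposomal cholesterol even when fed. That calls for adjusting each line's dose until internal amounts match. The deficit is not seen in every lab, so check your own cargo measurements. Here they already agree, and the lipid reached lysosomes.

Action: Proceed with the equal-dose comparison. Calculate each line's change in area from its vehicle control, and compare those changes across independent experiments. A reliable difference supports a role after uptake.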